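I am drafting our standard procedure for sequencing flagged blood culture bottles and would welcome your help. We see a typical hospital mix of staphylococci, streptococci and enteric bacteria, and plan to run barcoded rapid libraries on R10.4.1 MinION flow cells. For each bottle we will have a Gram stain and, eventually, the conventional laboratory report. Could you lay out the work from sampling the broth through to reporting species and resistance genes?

Build the procedure around direct extraction, and state explicitly that staff should not remove human cells first. Many will expect to, but a flagged bottle usually contains more microbial than human DNA. The best possible gain is 1/(1−h), where h is the proportion of bases that are human, and that comes to roughly 1.6-fold. Against this modest benefit, depletion can leave you with scant, impure DNA whose library kills the flow cell. Even an extra spin to remove blood cells can cause trouble.

1. Withdraw 1–1.5 mL of broth no later than about a day after flagging.
2. Follow the QIAamp BiOstic Bacteremia instructions as written, including pelleting, bead beating and inhibitor removal. Allow no differential centrifugation, selective lysis or washing ahead of them.
3. Determine concentration fluorometrically. Require an A260/230 of 2.2 or more as well as an A260/280 of 1.8 or more, because the latter alone misses bad extracts.
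4. Treat failing extracts with 1.8× AMPure XP beads and repeat the measurements. Exclude those that fail twice, as every barcode depends on the same pores.
5. Prepare about 12 samples per flow cell at 200 ng each.
6. Sequence without adaptive sampling, whose slight head start is lost within hours, and have the pipeline discard human reads.
7. Expect species calls in about an hour. For resistance genes, target 25× coverage, meaning the organism's sequenced bases divided by its genome length. Allow roughly eight hours for staphylococci and up to twenty for Enterobacterales. Phenotypic susceptibility testing must continue.

Before adopting this, run several bottles with negative controls, monitor pore loss, and compare the calls with your conventional reports. The purity thresholds are empirical and the evidence is narrow. It does not cover saponin methods, and some laboratories deplete successfully. Record your own h, and if human DNA proves to restrict coverage, evaluate depletion on split samples using separate flow cells, judging by hourly microbial yield.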